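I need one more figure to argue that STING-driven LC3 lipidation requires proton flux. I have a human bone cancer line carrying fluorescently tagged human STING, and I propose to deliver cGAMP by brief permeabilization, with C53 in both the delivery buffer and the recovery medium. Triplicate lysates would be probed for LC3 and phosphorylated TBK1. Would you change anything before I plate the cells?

Withhold C53 until STING reaches the Golgi, but add it before lipidation builds. Try 30 minutes after cGAMP, and harvest at two hours. In U2OS cells and fibroblasts, giving both at once stops STING short of the Golgi. That could remove lipidation on its own, and TBK1 phosphorylation can continue regardless.

Findings are mixed across labs, so follow your tagged STING against Golgin97 under both schedules. I would accept your original protocol if STING entered and left the Golgi normally at your dose. Unless you see that, build the figure around delayed addition.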